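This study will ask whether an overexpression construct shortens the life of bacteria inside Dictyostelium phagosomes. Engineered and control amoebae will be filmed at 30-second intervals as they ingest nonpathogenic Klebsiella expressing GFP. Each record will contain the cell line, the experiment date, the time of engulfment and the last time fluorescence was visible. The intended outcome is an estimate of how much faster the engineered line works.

The natural first choice would be to compare survival curves from early exponential cultures. However, such controls need only 3–5 minutes, and statistical analysis cannot create room for improvement. The primary comparison will therefore use cultures dense enough to slow the control.

Because evidence for this effect comes from a single amoeba–bacterium pairing, controls will first be calibrated at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. The lowest density yielding median fluorescence survival of 15–20 minutes, with normal movement and feeding, will be locked in for both lines.

Each independent experiment will include its own density-matched control and count as one replicate. Kaplan–Meier curves will begin at engulfment, with bacteria censored if still fluorescent when last tracked. Areas under the curves (AUC) over 0–75 minutes will give the endpoint, 100 × control AUC / test AUC.

Values consistently above 100 will indicate acceleration, provided that controls remain slow, phagocytosis and macropinocytosis are comparable, and differences do not track harvest density. The inference will not be extended to sparse cultures.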